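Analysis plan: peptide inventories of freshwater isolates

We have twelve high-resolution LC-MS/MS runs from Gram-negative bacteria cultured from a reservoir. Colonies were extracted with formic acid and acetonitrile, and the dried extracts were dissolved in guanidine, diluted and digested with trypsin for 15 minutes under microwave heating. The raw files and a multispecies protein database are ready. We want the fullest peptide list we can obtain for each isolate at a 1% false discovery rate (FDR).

The initial search will allow five missed cleavages. This preparation can leave most peptides long and only partly cut. Under the customary limit of two, many correct sequences would never be scored, however good their spectra. We expect five to give roughly two to three times as many peptides, well worth the larger search space. Settling for three could forfeit about a third.

1. We will export every fragmented precursor from the raw files, identified or not, and plot its neutral mass, M = z × (m/z − 1.0073), where z is the charge. A thorough digest falls mostly below 3,000 Da, so a large share above that supports a high limit. Search results cannot replace this plot, because they omit whatever the settings exclude. Nor will an average charge near 3+ be taken as proof of complete digestion.

2. We will admit peptides up to about 6,000 Da and extend the length and charge ranges to cover the observed precursors. Otherwise, these filters would remove the newly allowed candidates.

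3. Representative runs will be searched at limits of two, three, four and five, with 1% FDR and all other settings fixed. If peptide counts are still climbing, we will go higher. The smallest limit near the plateau will then be applied to all twelve runs.

4. We will confirm that the added peptides contain the extra uncleaved sites and score well above decoys. We will also inspect several isotope envelopes, since large precursors are more easily assigned the wrong charge.

5. A large gain will prompt work on the digestion protocol, with any change checked by the same procedure.

The expected gain rests on limited evidence, and the benefit beyond five is unknown, so our own searches will decide the final setting. Protein counts will be reported separately because they may rise less.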